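A method that acts on living material can turn every group, including the control, into a treated group.

Consider a bacterial heme sensor that destroys heme to make its signal. Carrying it can reverse the ranking of mutant and wild type, even without inducer, possibly through leaky expression. Chemical analysis of the same cells agrees with the sensor, because those cells really have changed.

Likewise, the bright pulses used to monitor photosynthesis reportedly inhibit chilled, strongly lit plants when given more than hourly, perhaps because cold slows repair. The loss looks like cold injury. In both cases, the informative control is one spared the probe.

**Exercise**

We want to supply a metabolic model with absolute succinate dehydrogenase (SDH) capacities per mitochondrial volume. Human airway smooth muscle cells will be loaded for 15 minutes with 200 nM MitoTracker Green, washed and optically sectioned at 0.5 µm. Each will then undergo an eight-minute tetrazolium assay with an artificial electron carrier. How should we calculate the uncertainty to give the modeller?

**Solution**

No cell is measured without first being labelled. An influence common to all observations can move their mean without widening their scatter, so error bars miss it. The dye matches the sensor and the pulses, while SDH capacity matches heme content and photosynthesis. The shared pattern does not tell us the sign, but for this dye it is downward. The model would probably receive a confident underestimate.

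Routine MitoTracker Green loading can lower maximal SDH activity despite washing and the carrier, and no established factor corrects it. Collect the data with matrix-targeted GFP instead, which does not detectably alter activity. Since the evidence is limited, verify this against unlabelled cells, 20–30 per group. Then calculate intervals across independent cultures. Report the label as a separate uncertainty in the denominator: GFP gives larger volume densities than MitoTracker Red, and which is more accurate is unresolved.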